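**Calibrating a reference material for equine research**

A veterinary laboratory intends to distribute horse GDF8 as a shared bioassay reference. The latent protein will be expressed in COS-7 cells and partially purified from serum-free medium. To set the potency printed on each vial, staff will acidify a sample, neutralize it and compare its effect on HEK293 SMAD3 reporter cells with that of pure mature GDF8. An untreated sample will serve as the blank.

A label based on that comparison could credit GDF8 with activity that belongs to something else. With HEK293T producers, partially purified serum-free medium stimulates these reporters after acid even when no ligand was expressed, and an untreated blank misses the effect. Whether COS-7 material does likewise is an open question. If so, every vial would be overrated.

Prepare a mock by purifying empty-vector COS-7 medium in the same way. Bring mock and plain buffer to pH 2.5 with HCl for one hour, and neutralize with NaOH. Assay both beside untreated mock at the working dilution for 18–24 hours. Baseline readings throughout permit the planned calibration. A responding buffer calls for better neutralization or buffer exchange, followed by a repeat.

If only the treated mock responds, test it and the activated reference with and without 100 nM GASP1, a GDF8/GDF11 antagonist that spares the HEK293T background. Verify that it silences a comparable dose of pure ligand. Retain acid if the resistant signal falls within the label's tolerance. Otherwise, move to reporters transfected with the GDF8-activating protease TLL2, include mock, GASP1 and no-TLL2 wells, and label the vials with TLL2-released activity.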